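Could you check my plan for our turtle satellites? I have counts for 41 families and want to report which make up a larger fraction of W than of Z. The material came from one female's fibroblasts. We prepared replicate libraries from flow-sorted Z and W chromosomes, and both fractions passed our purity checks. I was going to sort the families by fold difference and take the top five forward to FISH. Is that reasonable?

Go ahead and rank by fold difference. Divide each family's share of W reads by its share of Z reads, check that the replicates agree, and hybridize the top five with adequate counts.

Ratios mislead when whole female and male genomes are compared, because autosomal copies dilute W enrichment or vary enough between animals to mimic it. Sorting removed those copies before you sequenced. Equal amounts could still lie on different arms, but your question concerns enrichment, so you have no need to set probes aside for unbiased families.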